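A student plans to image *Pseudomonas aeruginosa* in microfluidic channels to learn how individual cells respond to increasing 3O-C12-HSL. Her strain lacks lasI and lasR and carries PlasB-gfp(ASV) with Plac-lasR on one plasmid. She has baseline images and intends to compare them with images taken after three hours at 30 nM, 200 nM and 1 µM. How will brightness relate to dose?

Her only receptor source is Plac-lasR, which can be effectively silent here. Brightness follows dF/dt = P − (k + µ)F, with production P, decay k and growth µ. Without LasR, dose cannot raise P, so use ΔlasI retaining chromosomal lasR until complementation is shown.

The equation's half-time is ln(2)/(k + µ). GFP(ASV)'s half-life can be about six hours, so image at least that long and expect slower resetting.

P may keep rising beyond 1 µM. Pilot logarithmically from 1 nM to at least 10 µM, confirm saturation, then refine the midpoint. Labs disagree, so verify each point locally.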